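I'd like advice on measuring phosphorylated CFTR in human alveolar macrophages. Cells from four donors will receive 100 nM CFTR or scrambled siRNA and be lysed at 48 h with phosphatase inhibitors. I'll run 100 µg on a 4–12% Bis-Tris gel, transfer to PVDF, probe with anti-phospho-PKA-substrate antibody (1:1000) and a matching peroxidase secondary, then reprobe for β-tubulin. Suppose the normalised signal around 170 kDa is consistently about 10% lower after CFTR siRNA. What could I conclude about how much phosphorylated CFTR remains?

Let's ask what this antibody sees. It recognises a phosphorylated motif, roughly RRXS/T, shared by many PKA substrates. We are loading whole lysate, so the signal near 170 kDa includes every reactive protein of about that size, and a 4–12% gel separates that region only modestly.

For the band to report CFTR, CFTR would have to supply most of it. Yet CFTR is scarce in macrophages and is difficult to detect even with specific antibodies. Its multiple PKA sites help, but are unlikely to outweigh more abundant substrates. Loading 100 µg raises both together, and tubulin corrects only for loading.

Now we can write the fractional drop as CFTR's share of the signal multiplied by the fraction of phospho-CFTR lost. If its share is 10%, our result means complete loss. If it is 20%, half remains, and if it is 100%, then 90% remains. We know neither the share nor the knockdown efficiency. A small change in other substrates could also produce the whole drop, and consistency across donors would not distinguish these cases.

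So we cannot conclude how much phosphorylated CFTR remains, and in particular cannot report 90%. The band is probably mostly other proteins. We should confirm knockdown, immunoprecipitate CFTR with a validated antibody, and probe that material for both the phospho-PKA motif and total CFTR, including forskolin-stimulated and phosphatase-treated controls. If the macrophages yield too little, targeted mass spectrometry after enrichment is the next option.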